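Biologists add EDTA to split ribosomes and learn which half a protein belongs to. By withdrawing magnesium, however, it also slackens the ribosome's RNA and releases some genuine components, which then appear to belong to neither half.

Digesting intact bacteria with protease is meant to remove only surface proteins. In leaky cells it destroys internal ones too, while an anchored control survives, possibly through being less accessible. Both procedures reach past their targets and take vulnerable material first.

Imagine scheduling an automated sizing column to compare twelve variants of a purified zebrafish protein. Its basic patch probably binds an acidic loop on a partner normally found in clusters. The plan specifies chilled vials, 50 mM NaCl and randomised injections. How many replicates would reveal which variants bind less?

Replication presumes that the thing measured survives measurement, and a consistent loss never averages away. Salt could release these partners as EDTA releases ribosomal proteins, with the column completing the separation. Every variant might then score zero, concealing real differences.

Before choosing a number, pilot the normal protein nearly salt-free. A charge-based complex that works under physiological conditions may last at 5 mM NaCl and mostly vanish at 10 mM, although only one pair supports those figures. Dialyse and run in 20 mM HEPES, 5 mM NaCl, pH 7.2. Spare basic protein may cling to the column, which is tolerable if binding is scored by co-elution. Confirm it with column-free native mass spectrometry in 5 mM ammonium acetate, then set replicates from the pilot's scatter.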